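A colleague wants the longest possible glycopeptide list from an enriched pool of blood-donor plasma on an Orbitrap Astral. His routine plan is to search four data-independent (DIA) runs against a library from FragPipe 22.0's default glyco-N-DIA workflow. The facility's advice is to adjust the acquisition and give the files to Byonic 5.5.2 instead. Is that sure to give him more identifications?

Yes. For this material, instrument and software, a direct search of narrow-window DIA yields about twice as many unique matches per run. His routine plan sheds nearly half of the identified glycopeptides during library construction, and the subsequent search cannot find them.

He should set 3 Th windows over m/z 955–1655, with normalized collision energy at 30%. In Byonic, he needs a plasma protein database, tolerances of 10 ppm for precursors and 20 ppm for fragments, and up to two precursors per scan computed from MS1. Each run is filtered to a 1% peptide false discovery rate, and a hit must appear in two or more of the four.

The longer list will lack about 40% of the library search's hits, and some of the gain may come from a smaller database and different error control. The advantage is established only for identification, which is his goal. He should take the advice and check important glycans against their peptide-containing fragments and monoisotopic peaks.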